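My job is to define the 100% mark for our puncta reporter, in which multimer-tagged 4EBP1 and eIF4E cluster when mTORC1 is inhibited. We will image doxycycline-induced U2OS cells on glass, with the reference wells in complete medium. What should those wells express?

I need something that ignores its regulator, but a small disabling change often leaves some response behind. The CLC-0 chloride channel mutant Y512A supposedly holds its slow gate open, yet that gate still shuts frequently.

My obvious candidate, T37A/T46A/S65A/T70A, can likewise still gain puncta upon mTORC1 inhibition, probably through unmapped phosphorylation sites. In fed wells it would set the ceiling too low and inflate every percentage.

So I can't assume it is an always-on control, or a valid counter-screen later. I'll change every 4EBP1 serine and threonine to alanine, keeping alanine replacement of the RAIP docking motif as a less tested fallback. Since labs' results are mixed, I'll check both the four-site and full mutants with vehicle and 50 nM Torin1 for 12 hours at matched fluorescence, accepting only one that scores equally high in both.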